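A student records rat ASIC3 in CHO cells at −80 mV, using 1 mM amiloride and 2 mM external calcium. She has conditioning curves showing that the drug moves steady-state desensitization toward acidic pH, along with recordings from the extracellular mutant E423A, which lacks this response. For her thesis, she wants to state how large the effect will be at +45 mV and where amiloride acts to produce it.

Question 1. Most people would first assign the shift to a site at E423 and reuse its value at +45 mV. Why does that fall short?

Answer. Amiloride is a charged blocker that may hinder desensitization while sitting in the outer pore. Positive voltage weakens block and nearly eliminates the shift. She should expect only about 0.1 pH units, and reusing her value could overestimate it roughly fivefold. Scarce openings during conditioning do not rule this out, because amiloride appears to bind closed and desensitized channels too.

Question 2. What should she measure?

Answer. She needs concurrent control and drug curves at both voltages, with identical pipette solutions and calcium, since raising calcium shrinks the shift. Starting from pH 8, she should condition for 20 seconds and test at pH 6, including amiloride only during conditioning. She should also try longer conditioning, because the drug slows equilibration.

At +45 mV, points belong every 0.05–0.1 units around the control midpoint, with additional acidic points in case the shift survives. She then fits normalized current to 1/[1 + 10^(n(pH50 − pH))], freeing n because amiloride flattens the curve, and compares control-minus-drug midpoints.

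Finally, she measures fractional block, the desensitization time constant, and the pH 7 to pH 6 current ratio at each voltage. The ratio approximately cancels block. Drug effects on the last two should persist, so neither predicts the midpoint shift.

Question 3. What can she conclude about location?

Answer. E423A moves the drug-free midpoint by roughly half a unit or more, so it may disrupt gating rather than binding. She should examine that baseline, then test the pore mutant G445C, which requires coexpression with wild type. A reduced shift with an unchanged baseline, together with relief at positive voltage, supports a pore contribution. This evidence is indirect and neither proves the site nor excludes others.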